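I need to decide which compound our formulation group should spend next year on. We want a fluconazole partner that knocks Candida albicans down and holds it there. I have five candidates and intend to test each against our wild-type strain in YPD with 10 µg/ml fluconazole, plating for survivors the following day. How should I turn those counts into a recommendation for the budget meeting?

A recommendation built on next-day counts could commit the year to a compound whose effect fades within three days. Under your conditions, cyclosporin A and brefeldin A give similar killing at 24 h, but only the brefeldin cultures are still suppressed at 72 h. Your candidates could differ in the same hidden way, so base the spending decision on 72 h viable counts.

Set up replicate cultures near 10⁵ CFU/ml, with an untreated control and each drug alone. Sample at 0, 24, 48 and 72 h, however clear the broth looks. Wash the cells and spread them on drug-free agar, including 100 µl undiluted so that you can detect 10 CFU/ml. Keep plating a broad range of dilutions on the later days, when a recovering culture could otherwise be uncountable.

Order the candidates by their final counts. For each, work out net kill as log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 72 h), taking three logs as the conventional fungicidal threshold. Where nothing grows, use 10 CFU/ml and quote the kill as "at least" that value. Such candidates tie, and their cultures are not necessarily sterile.

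Where colonies remain, calculate rebound as log₁₀(CFU/ml at 72 h) − log₁₀(lowest CFU/ml). If it exceeds the scatter among replicates, put the survivors into fresh drugs at the original density and doses, with the parent strain beside them. Renewed killing suggests drug loss or temporary adaptation, making redosing the first thing to try. Growth while the parent dies suggests resistance or lasting adaptation, so look to another candidate.

At the meeting, state the doses tested and show 24 h killing in its own column as a measure of speed. Recommend the compound with the lowest 72 h count, and if several are undetectable, choose among them on cost and ease of formulation.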